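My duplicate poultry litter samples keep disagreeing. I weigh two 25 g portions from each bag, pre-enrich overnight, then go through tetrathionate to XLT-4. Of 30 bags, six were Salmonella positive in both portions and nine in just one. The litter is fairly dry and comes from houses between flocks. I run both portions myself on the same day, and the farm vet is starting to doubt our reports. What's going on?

This looks like low numbers of Salmonella spread unevenly, which is normal in dry litter. Even with perfect mixing, an average of one recoverable cell per 25 g makes duplicates disagree nearly half the time, so nine bags in 30 doesn't suggest poor technique.

To reduce the patchiness, break up the cake, mix the whole bag, and pre-enrich 100 g in 900 mL of buffered peptone water. Two pairs of moistened boot swabs per house will also cover the floor better than grab samples.

You may also be losing cells injured by drying, or losing them to competitors. Soak the litter in the broth for an hour at room temperature, then incubate for 18 to 20 hours at 37°C. Add MSRV at 41.5°C alongside tetrathionate, and a chromogenic plate beside XLT-4.

To tell these apart, subculture each pre-enrichment twice for the next ten bags, including a blank and litter spiked with about 30 CFU. If subcultures agree while portions differ, it's sampling. If subcultures disagree, work on enrichment and plating. Holding negative tetrathionate broths for five to seven days at room temperature, then transferring to fresh broth, often recovers more.

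Tell the vet that either portion being positive makes the bag positive, so the result is 15 of 30. Single portions would have found only about ten, and one negative doesn't clear a house.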